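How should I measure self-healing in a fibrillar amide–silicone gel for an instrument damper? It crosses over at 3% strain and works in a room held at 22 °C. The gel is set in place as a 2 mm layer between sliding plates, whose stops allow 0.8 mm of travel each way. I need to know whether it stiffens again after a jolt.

Temperature swings often complicate damper testing, but your controlled room removes them. What matters in choosing a breaking strain is whether service will be harsher than the test, since a lightly damaged structure can recover where a badly damaged one cannot. Fibrillar gels may heal after 100% yet fail after 700%, probably because the fibres themselves break. Your stops, however, limit strain to 0.8 divided by 2, or 40%, and the gel is never spread.

An ordinary step-strain test will do. Record a baseline at 22 °C and 1 Hz within the linear range, apply 40% for 10 minutes, confirm that G″ exceeds G′, and allow 50 minutes of recovery. Run three or four cycles and report recovery against the original G′.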